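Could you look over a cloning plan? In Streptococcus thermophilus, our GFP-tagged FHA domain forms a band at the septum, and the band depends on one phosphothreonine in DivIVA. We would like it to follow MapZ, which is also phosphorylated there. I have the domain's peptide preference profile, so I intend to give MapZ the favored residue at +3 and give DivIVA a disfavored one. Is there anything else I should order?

Order more, because those edits may neither release DivIVA nor capture MapZ. The domain may grip a second surface on DivIVA. Model it against both whole phosphoproteins and find DivIVA-specific contacts outside the motif. Mutate these in DivIVA, the sensor, and both, then measure septal signal, checking phosphorylation, sensor abundance, and aggregation. Also image FHA domains with different peptide preferences. If all follow DivIVA, it may simply supply most of the accessible phosphothreonine. Keep your edits as a diagnostic, confirming that both proteins stay phosphorylated. Evidence here is limited, and retargeting remains unproven.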